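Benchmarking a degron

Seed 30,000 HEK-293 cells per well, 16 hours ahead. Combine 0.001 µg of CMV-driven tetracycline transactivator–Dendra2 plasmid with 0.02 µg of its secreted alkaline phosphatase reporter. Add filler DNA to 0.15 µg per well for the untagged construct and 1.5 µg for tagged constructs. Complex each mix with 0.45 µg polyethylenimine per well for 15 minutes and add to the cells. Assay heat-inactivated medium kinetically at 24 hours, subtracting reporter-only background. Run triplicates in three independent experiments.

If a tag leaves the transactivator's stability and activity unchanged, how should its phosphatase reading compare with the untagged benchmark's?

Your comparison needs the tagged and untagged wells to receive similar amounts of transactivator and reporter plasmid. You pipette the same masses of each, and a tag's small effect on plasmid size should hardly alter uptake. The filler is a much larger difference, because polyethylenimine binds all the DNA in the tube and you hold it fixed at 0.45 µg.

The untagged mix has a polymer-to-DNA mass ratio of 3:1, which is a normal working condition. The tagged mixes have 0.3:1. In terms of polymer nitrogen to DNA phosphate, that is a drop from roughly 23 to roughly 2.3. Only a fraction of those nitrogens are protonated, so the tagged mixes sit around or below charge neutrality. They will form poorly condensed or aggregated complexes, with little positive charge for binding cells and almost no free polymer to help endosomal escape. Your active plasmids also make up a tenfold smaller share of whatever DNA does enter. Even a twofold delivery loss would look like a meaningful degron effect, and my rough expectation here is tenfold or more.

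Nothing downstream cancels this. Both transactivator and reporter delivery fall, and subtracting reporter-only background removes basal signal without correcting for transfection efficiency. Independent experiments will simply reproduce the same bias.

As written, a neutral tag should therefore read far below the untagged benchmark, possibly near background, and would look like a strong degron. Bring every mix, including the reporter-only control, to 0.15 µg total DNA with 0.45 µg polyethylenimine, and check whether 1.5 µg is a decimal error. That means 0.129 µg of filler in wells receiving both plasmids. A constitutive luciferase, replacing a little filler, would confirm comparable delivery. With the mixes matched, a neutral tag should read about the same as the untagged construct.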